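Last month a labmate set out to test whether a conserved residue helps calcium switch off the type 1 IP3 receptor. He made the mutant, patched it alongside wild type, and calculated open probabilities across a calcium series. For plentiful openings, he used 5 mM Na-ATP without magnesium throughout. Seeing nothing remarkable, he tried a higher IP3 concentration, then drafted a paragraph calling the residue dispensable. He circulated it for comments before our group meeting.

The conclusion is premature, because he never varied the ingredient most likely to hide an effect. Free ATP, as opposed to Mg-ATP, tunes the channel's response to calcium and is half-maximally effective at around 150 µM. His solution is saturating and well beyond physiological free levels. There, even a mutant with impaired inhibition may shut down on cue, and more IP3 does nothing to reveal it.

He should begin again with 100 µM Na-ATP and 1 µM IP3, leaving magnesium out. Openings will still be plentiful, although the peak will move to higher calcium. When preparing solutions, he must allow for calcium binding by ATP. The low-ATP mixture buffers poorly and needs a suitable chelator, and free calcium should be both computed and measured at each ATP concentration.

A good starting series is 0.05, 0.2, 1, 10, 30, 100 and 300 µM. Once he finds where wild type falls off, extending upward if need be, he should collect most of his repeats there. He should run 5 mM ATP alongside to test ATP dependence, then reproduce any difference using 10 µM IP3.

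Next come separate fits for activation and inhibition, using Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). Po is open probability, A1 and A2 are the plateaus, K is the half-maximal concentration and p sets steepness. Normal activation with excess activity on the way down would point to a selective loss of inhibition.

He also needs a control without IP3, in which the mutant should stay shut, and expression-matched intact cells. Heightened agonist sensitivity, unprompted puffs or slower puff decay would be reasons to question negative patches before abandoning the residue.

His residue may yet prove dispensable. Evidence for masking is slim, covering one site in human type 1 homotetramers, and the mechanism is unknown. If he later adds magnesium, he should calculate the ATP left free, and if he switches subtype, he should measure its ATP EC50 and work close to that.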